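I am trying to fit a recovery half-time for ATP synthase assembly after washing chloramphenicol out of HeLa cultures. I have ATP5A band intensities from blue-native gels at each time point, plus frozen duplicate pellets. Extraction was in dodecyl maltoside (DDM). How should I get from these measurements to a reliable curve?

Before fitting, remeasure the duplicates by high-resolution clear-native PAGE. Coomassie G-250 can strip F1 from finished enzyme, and losses that vary during recovery would distort your half-time. No detergent control containing dye rules that out.

Keep DDM per gram of protein constant, use Coomassie-free solutions, and include 0.05% sodium deoxycholate with 0.02% DDM at the cathode. Fit the holoenzyme's share of total ATP5A against time, calling the half-time approximate.

This artefact is known only qualitatively, with no correction factor. Look for it by comparing free F1 from one extract on both gel types.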